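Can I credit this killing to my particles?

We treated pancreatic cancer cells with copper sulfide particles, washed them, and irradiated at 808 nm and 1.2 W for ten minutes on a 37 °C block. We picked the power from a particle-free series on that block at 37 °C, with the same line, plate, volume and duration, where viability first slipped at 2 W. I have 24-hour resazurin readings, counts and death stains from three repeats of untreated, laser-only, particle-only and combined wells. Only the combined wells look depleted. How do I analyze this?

A hasty verdict that the laser itself killed these cells would throw away a sound experiment. That worry applies when a power is chosen at room temperature and carried over to 37 °C, where tolerance can be three to five times lower despite little warming of the medium. You selected yours at 37 °C under the final conditions. Keep 1.2 W and do the ordinary four-group analysis.

1. Subtract the matching cell-free blank from every resazurin reading. Check that residual particles do not distort the signal, since they absorb light.
2. Average replicate wells within each repeat. Your sample size is the three independent experiments, because wells on one plate share their handling.
3. Calculate viability as 100 × corrected treated signal ÷ corrected untreated signal. Use untreated wells from the same repeat that spent equally long on the block.
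4. Inspect the two single treatments. Both should remain near untreated levels, for example at 90% or above. Look at the size of any loss as well as its significance.
5. Compare the combination with each single treatment. A two-factor analysis of variance on log-transformed corrected signals, with experiment as a block, tests whether light and particles together reduce survival more than their separate effects predict. This requires signals above blank.
6. Check the counts and stains. Fewer cells and more dead ones support killing, whereas a lower resazurin signal alone could reflect slowed metabolism.
7. Plot all three repeats, and report particle concentration, exposure time, starting temperature and irradiance, which is power divided by beam area.

If the numbers confirm that only the combination loses viability, you can attribute the effect to irradiation of the particles. That conclusion covers this line on this apparatus and does not establish a safe exposure for tissue.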